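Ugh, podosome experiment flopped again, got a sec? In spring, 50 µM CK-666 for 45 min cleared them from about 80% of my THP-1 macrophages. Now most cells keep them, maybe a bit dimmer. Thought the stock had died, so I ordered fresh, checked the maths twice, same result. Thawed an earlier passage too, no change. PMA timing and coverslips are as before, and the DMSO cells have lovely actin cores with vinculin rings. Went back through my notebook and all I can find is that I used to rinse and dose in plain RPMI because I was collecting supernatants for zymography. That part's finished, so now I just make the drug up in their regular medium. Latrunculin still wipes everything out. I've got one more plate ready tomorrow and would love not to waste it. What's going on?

It's most likely the serum in the regular medium. Plenty of branched actin can survive CK-666 in 2 to 10% serum, though it's unclear whether serum inactivates the drug or stimulates Arp2/3. Dimmer cores fit partial inhibition, and latrunculin is potent enough to work regardless.

Tomorrow, rinse and dose with 50 µM for 45 minutes in plain RPMI, exactly as in spring. Alongside, run 50, 100 and 200 µM in regular medium, with matched DMSO controls for both media, since removing serum may itself affect podosomes. Rinse every well equally, and score the percentage of cells with podosomes blind.

If RPMI restores the effect, use that. If you need serum, use the lowest effective dose, though inhibition may be partial even at 200 µM. Include a 100 µM RPMI well as insurance. If even that fails, check your stock on lamellipodia in another cell line, in 0.1% serum, before blaming the macrophages.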